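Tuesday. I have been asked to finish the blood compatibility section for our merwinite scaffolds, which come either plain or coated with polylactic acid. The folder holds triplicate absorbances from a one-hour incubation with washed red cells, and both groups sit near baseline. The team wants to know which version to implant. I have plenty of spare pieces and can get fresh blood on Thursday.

My first impulse is to call it a tie. But we chose merwinite because it reacts with body fluid, and it will not stop after sixty minutes. Either version could destroy a sizeable share of the cells overnight, and this spreadsheet would look just the same. All I can write today is "no hemolysis was detected at one hour."

What I need most is a 24-hour reading beside a new one-hour reading. I will fill separate triplicate tubes for each, from several donors if possible. Onset is not our question, so I can skip 3 and 8 hours.

Loading has to match throughout. I will try 90 mg of scaffold in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline, remembering that this is an unvalidated starting point.

Could I reuse Thursday's controls on Friday? No, because I would blame the ceramic for ordinary cell aging. Each time gets a saline negative, a water-lysed positive and cell-free blanks of both scaffolds to account for debris.

After incubation at 37 °C, I will pellet the cells and respin the supernatant. My value A is absorbance at 541 nm minus absorbance at 700 nm, less the matching blank. Then hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative), with every term from the same time.

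What could still fool me? A coating that binds or degrades hemoglobin would seem protective, so I will leave scaffolds in dilute lysate for 24 hours and look for lost signal. I will also record supernatant pH, though a rise would not establish the cause. Appreciable lysis in the overnight saline means starting again with fresher cells. Near-total lysis with both versions means less scaffold or an intermediate time.

I will report both times and base my recommendation on Friday's values, noting that the usual limits, below 2% for non-hemolytic and above 5% for hemolytic, were meant for short assays. The evidence for delayed lysis is slim, and merwinite may behave differently. Sealed tubes without plasma are also probably harsher than tissue, so I would flag late damage for further testing.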